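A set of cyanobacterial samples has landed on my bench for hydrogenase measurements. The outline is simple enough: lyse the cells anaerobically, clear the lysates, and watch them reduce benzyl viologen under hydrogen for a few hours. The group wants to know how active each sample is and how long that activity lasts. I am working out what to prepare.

My two essential supplies are desalting columns and fresh reduced glutathione. Without them, a carefully anoxic extract may still quit after roughly thirty minutes, and I would mistake a preparation problem for the enzyme's lifetime. Using both can give around twice the top rate, with much of it persisting past two hours.

Inside the chamber, I'll exchange each supernatant into anoxic 50 mM phosphate, pH 6.8, with 10% glycerol. Only then will I determine protein and dilute to 0.5 mg/mL, including 2.5 mM glutathione. An elevenfold dilution into H₂-equilibrated buffer at 30°C, with 1 mM final viologen, starts a 200-minute recording at 545 nm.

For the opening, fastest, and 120–150 minute half hours, I'll calculate µmol H₂/min/mg as blank-corrected slope per minute × mL ÷ (2 × absorbance per mM × mg protein).

The gain isn't established across species, so one extract gets tested with neither step, desalting alone, and both. Extracts can also reoxidize viologen, so I'll add hydrogenase-free extract to prereduced dye before interpreting any plateau.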